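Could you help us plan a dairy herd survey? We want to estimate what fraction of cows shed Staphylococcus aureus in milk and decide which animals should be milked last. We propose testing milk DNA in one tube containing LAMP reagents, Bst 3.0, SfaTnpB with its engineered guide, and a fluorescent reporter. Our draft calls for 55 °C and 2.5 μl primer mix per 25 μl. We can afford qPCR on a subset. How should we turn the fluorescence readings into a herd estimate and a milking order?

A dark tube in this assay can contain plenty of amplified target. With full-strength primers and polymerase, your enzyme pair amplifies at 54–65 °C yet gives no reporter signal. Your draft could therefore make an infected herd look clean, and no later calculation would recover the missed cows.

Start by changing the reaction. Although SfaTnpB on its own functions to around 55 °C, the combined assay detects best at 46–48 °C in a diluted mix. Primers plus polymerase inhibit the nuclease, and you should bring the primers down to roughly a third of their planned share. Going far beyond that loses signal again.

For each 35 μl test, use 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4 and 2.5 μl 10× FastDigest Buffer, with final concentrations of 250 nM SfaTnpB, 750 nM guide and 250 nM reporter. Follow 40 minutes at 48 °C with 5 minutes at 80 °C.

Next, set a positive threshold above the spread of your negative controls and find the detection limit with diluted standard. A few copies per microlitre is a reasonable expectation. Do not overrule a fluorescent result for lacking a gel ladder, which can be absent from good reactions at this temperature.

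Then check DNA from other staphylococci, and spend your qPCR budget on both bright and dark milk extracts. That will reveal false alarms as well as misses.

Finally, test the herd with positive and no-template controls in every batch, repeating batches whose controls fail. Divide positive cows by cows with valid results, and report this as the fraction with detectable S. aureus DNA that day. Shedding can be intermittent, so resample suspect cows that test negative.

Collect the survey readings only with the validated 48 °C assay, and milk its positive cows last.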